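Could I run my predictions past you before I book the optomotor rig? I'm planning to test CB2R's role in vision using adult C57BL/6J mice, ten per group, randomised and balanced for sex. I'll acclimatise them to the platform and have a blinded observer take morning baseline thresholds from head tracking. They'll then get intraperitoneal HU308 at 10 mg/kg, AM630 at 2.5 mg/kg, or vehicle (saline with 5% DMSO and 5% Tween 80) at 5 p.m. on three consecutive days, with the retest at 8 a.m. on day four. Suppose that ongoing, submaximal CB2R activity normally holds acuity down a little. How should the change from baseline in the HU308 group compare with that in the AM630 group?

If CB2R activity holds acuity down and is submaximal, I have room to push it both ways. HU308, an agonist, should strengthen the restraint, while AM630, an antagonist and inverse agonist, should relieve it.

My main hesitation is the 15 hours between the last injection and the retest. Drug levels will be well past their peak, which could shrink both effects. Still, these are substantial, repeated doses of lipophilic compounds, and erasing the contrast would require both tissue exposure and its downstream effects to have faded. That would make a null result hard to interpret, but it gives me little reason to change the predicted order.

I also wonder whether repeated HU308 could desensitise the receptor. To reverse its effect, the loss of normal signalling would have to outweigh the remaining agonist action. After only three doses, I think some blunting is likelier than reversal.

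So I would expect the change from baseline to be negative with HU308 and positive with AM630, in cycles per degree, with vehicle between them and near zero. The AM630 gain should be modest, since there is only a little suppression to remove, and the two shifts need not be equal in size.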